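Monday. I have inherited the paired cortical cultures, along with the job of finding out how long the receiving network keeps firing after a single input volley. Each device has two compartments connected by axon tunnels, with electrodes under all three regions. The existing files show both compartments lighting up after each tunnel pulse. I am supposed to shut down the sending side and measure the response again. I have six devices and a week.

A tunnel pulse only works if the axons over the electrode can fire, whereas a burst on the sending side also needs synapses. So synapses are what I should block.

That argues against tetrodotoxin. It stops sodium channels, and any that creeps into the tunnels could erase most of my evoked responses. I cannot trust a calculated counterflow in tunnels packed with axons.

After a baseline, I will give the sending compartment 50 µM CPP plus 50 µM CNQX, with the receiving medium standing 2 mm higher. I will skip 20 minutes, stimulate again, and count spikes 10–300 ms after each pulse on both sides. Success means that sending bursts disappear and receiving responses remain. Isolated spikes may survive upstream, so I will look for those. A fading receiving response would send me looking for antagonist leakage.

Since my question concerns duration, I must remember that the response may peak somewhat earlier and still includes local recurrent firing. Support for this approach is limited, so I will compare each device with its own baseline and a sham exchange.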